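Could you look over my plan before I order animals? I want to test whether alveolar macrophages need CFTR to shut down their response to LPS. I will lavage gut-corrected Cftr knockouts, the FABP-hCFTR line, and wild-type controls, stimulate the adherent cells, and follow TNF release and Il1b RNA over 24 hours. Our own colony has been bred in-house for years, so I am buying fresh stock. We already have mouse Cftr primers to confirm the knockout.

Please order a different line. The human CFTR transgene that protects these animals' intestines is also expressed in their marrow-derived macrophages, and expression has been reported in alveolar macrophages too. It is not confined to one colony, so new stock is unlikely to help. Functional rescue hasn't been proven, but a normal time course would leave your question unanswered.

Get Cftr-null mice with no rescue transgene, together with wild-type littermates. If you cannot manage the bowel obstruction, use LysM-Cre deletion with Cre-matched controls, and measure deletion in the lavaged macrophages.

Your mouse primers could confirm a knockout while overlooking human CFTR entirely. Check that they target the disrupted region, and pair them with a human CFTR assay on DNase-treated macrophage RNA. Wild-type macrophages and CFTR-expressing human epithelial cells provide the positive controls, and reactions without reverse transcriptase reveal DNA carryover. Follow up with an antibody that binds both species' protein. Once your mutant cells prove negative for both forms of CFTR, the time course can test what its loss does.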